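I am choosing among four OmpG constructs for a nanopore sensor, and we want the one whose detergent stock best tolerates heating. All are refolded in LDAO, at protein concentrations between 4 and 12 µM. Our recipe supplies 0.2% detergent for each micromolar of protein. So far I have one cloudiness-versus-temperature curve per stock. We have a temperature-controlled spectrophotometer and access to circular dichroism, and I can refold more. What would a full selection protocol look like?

Begin by finding out how concentration moves your midpoint. Your recipe fixes the detergent-to-protein ratio, yet the stronger stocks may cloud later simply because they hold more LDAO. Its protection can apparently outrun the harm of extra protein, even with micelles in great excess. Spare micelles might separate partly unfolded molecules, but that explanation is untested.

1. Write down both concentrations for every sample, and divide detergent molarity by protein molarity. With 1% LDAO at about 43 mM, your recipe gives roughly 8,600:1.

2. Make two series from one construct. Hold LDAO at 1% for 5, 10, 15 and 25 µM protein. Then follow your usual recipe at 2.5, 5, 10 and 20 µM. This is the essential step, because the midpoint can drop along the first series and rise along the second.

3. Examine unheated samples by circular dichroism and look for oligomers. Low ratios can favor oligomers, and low detergent can alter folding even at your usual ratio.

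4. Record absorbance at 340 nm against detergent-matched blanks at 0.5, 1, 2 and 5°C/min. Expect faster ramps to give higher midpoints.

5. Fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where A0 is the baseline, ΔA the rise, Tm the apparent midpoint and w the width parameter. Assign no midpoint when the transition is absent, as can happen with abundant detergent and fast heating.

6. Plot Tm against concentration and rate. Select a dilute, well-folded condition with a finished transition and linear trends, perhaps 5 µM, 1% LDAO and 1°C/min. Use those same three settings for every construct.

7. Repeat with independent refoldings and run circular dichroism melts at 215 nm. Scattering midpoints may lie several degrees lower, so report them separately. Neither gives equilibrium stability if aggregation is irreversible.

These expectations rest on slim evidence, so let your own OmpG series decide.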